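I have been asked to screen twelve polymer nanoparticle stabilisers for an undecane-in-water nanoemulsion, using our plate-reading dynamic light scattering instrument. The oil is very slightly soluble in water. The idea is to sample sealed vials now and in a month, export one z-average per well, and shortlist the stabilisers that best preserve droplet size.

I could end up rewarding the wrong candidates. Copolymer-coated dodecane droplets undergo Ostwald ripening over weeks with an almost unchanged z-average, and mine could behave similarly. If that miss comes from something basic to light scattering, a plate reader would share it. I need analytical centrifugation on fresh and month-old replicates, with the volume-weighted distributions overlaid to expose shifts, coarse tails or second populations. I will export polydispersity as well, but shortlist only the stabilisers whose full distributions stay within replicate scatter.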